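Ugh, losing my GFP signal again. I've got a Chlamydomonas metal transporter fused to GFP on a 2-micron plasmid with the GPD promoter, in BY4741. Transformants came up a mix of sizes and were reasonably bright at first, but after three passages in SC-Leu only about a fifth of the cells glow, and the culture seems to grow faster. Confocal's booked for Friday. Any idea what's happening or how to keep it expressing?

Most likely the overexpressed transporter is toxic, and dim cells are taking over. Mixed colony sizes and faster growth both fit. SC-Leu only selects for the marker, so cells with fewer plasmid copies or a damaged insert win.

For Friday, I'd do this:

1. Go back to the original plate, or retransform today if you have three days for colonies plus an overnight.
2. Screen six to eight colonies, including small ones, since the biggest often express least. Freeze glycerol stocks of the good ones straight away.
3. Inoculate several directly into SC-Leu on Thursday, with no passaging. Growing at 25 °C often helps folding.
4. Dilute to an OD600 of about 0.2 on Friday morning and image at 0.5 to 0.8. Choose moderately bright cells, since the brightest often have protein backed up in the ER, and bring untagged cells to judge autofluorescence.

If fresh cultures disappoint, a fifth of cells glowing is still enough for preliminary localization.

Longer term, move the fusion to a CEN plasmid with a weaker promoter such as ADH1, or use GAL1, growing in raffinose and inducing with 2% galactose for four to six hours. Induction is the better choice if even modest expression slows growth.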